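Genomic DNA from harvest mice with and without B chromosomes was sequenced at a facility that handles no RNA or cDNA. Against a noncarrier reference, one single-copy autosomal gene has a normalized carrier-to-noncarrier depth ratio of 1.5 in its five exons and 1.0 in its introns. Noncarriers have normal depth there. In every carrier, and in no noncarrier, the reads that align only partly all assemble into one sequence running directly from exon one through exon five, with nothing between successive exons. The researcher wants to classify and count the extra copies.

**Question 1. Under what circumstances would it be premature to call this a retrocopy?**

It would be premature if exon-only depth were the sole evidence. A full duplicate can produce that profile when its exons remain conserved and its introns become too different to align. One would then seek the missing introns in long reads and use a separate splice-aware alignment to look for joined exons.

**Question 2. Which observation decides the matter for these mice?**

The assembled sequence passes directly from each exon into the next. Had the copy retained divergent introns, the partly aligned reads would have continued into those introns. The joins also explain all those reads, recur across carriers and are absent from noncarriers. There is no hidden intronic sequence to recover, so the usual interpretation holds without further sequencing.

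**Question 3. What is the conclusion?**

The carriers have a retrocopy. Putting the exon ratio into the diploid formula, 2R − 2, gives 2 × 1.5 − 2 = 1. The researcher should report approximately one extra, intronless copy associated with the B chromosome.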